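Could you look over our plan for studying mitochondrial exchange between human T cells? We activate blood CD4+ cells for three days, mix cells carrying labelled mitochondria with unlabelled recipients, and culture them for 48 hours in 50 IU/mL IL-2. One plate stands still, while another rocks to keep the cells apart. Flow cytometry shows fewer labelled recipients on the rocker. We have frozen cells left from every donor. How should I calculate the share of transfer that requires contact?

Before calculating that share, find out whether the rocked cells are less activated. Expect gentle rocking to lower their surface CD25 and ICAM-1, despite the earlier stimulation and the IL-2. If transfer rises with activation, assigning the entire drop to contact will overstate its role.

Thaw and activate each donor's cells as one batch, then divide them between identical plates at equal volume and density. Stain for both markers at the split and at 48 hours. Use fluorescence intensity across all live single cells alongside percent positive, since a cell can dim considerably without leaving the positive gate.

For each donor and marker, compute d = log2(rocked intensity / static intensity). I expect negative values, but the evidence is thin and labs' results are mixed, so let your own staining decide. Also confirm that rocking reduced clumping and preserved viability.

If the markers fall, describe the lost transfer as a combined effect of motion, contact and activation state. Then test contact another way, by blocking LFA-1 in stationary wells.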